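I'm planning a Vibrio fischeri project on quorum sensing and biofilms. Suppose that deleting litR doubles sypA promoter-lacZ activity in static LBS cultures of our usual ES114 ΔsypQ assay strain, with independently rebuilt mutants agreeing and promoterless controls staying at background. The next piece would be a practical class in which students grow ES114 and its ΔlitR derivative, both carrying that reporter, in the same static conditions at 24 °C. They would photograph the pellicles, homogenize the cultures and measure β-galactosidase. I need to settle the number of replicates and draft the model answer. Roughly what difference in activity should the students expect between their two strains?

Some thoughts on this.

The tempting answer is twofold, and the rebuilt mutants and promoterless controls make me trust that figure where it was measured. Secondary mutations and background activity are unlikely explanations. But it was measured without SypQ, a glycosyltransferase needed to make the Syp polysaccharide, and the students' strains will have that pathway intact.

Would that matter for transcription? SypQ is not a conventional regulator, so deleting it looks like a neutral way to keep cultures dispersible. Yet the practical depends on the litR mutant forming a more substantial pellicle than its parent. In the assay background, neither strain can build that matrix, so they experience similar surroundings. In the class, many mutant cells will sit in a cohesive layer, with different oxygen access, growth and signal exposure. Interrupting polysaccharide assembly can also disturb the envelope, which might itself alter signalling to the syp promoters. The twofold effect could thus depend on the sypQ deletion.

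Homogenizing should reduce the sampling error from clumps, but it cannot undo differences in expression during growth. It also averages the pellicle with the cells beneath, potentially diluting a local increase. Nor does a stronger pellicle guarantee higher sypA activity, since matrix output is also controlled after transcription.

My best guess is that students will see similar activities or only a small increase in the mutant, nearer onefold than twofold, even with visibly different pellicles. I hold that size loosely, but am much surer that twofold is an unsafe basis for choosing replicates.

I would run one pilot comparing litR-positive and litR-negative strains in both sypQ backgrounds under the exact class protocol, then set replication from the difference and scatter in the sypQ-intact pair. For now, the model answer should say that losing LitR can strengthen the pellicle with little change in whole-culture sypA reporter activity.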